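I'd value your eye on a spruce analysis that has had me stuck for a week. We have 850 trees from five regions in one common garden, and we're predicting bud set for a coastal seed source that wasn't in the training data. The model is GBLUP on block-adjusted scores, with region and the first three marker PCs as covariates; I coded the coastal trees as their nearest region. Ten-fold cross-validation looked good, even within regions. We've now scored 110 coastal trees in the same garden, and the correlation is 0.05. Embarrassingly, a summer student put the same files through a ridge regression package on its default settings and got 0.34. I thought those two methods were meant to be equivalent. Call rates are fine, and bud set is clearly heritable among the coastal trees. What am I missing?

My best bet is the covariates. GBLUP and ridge are equivalent only with the same fixed effects, marker scaling and shrinkage. Bud set is strongly clinal, so fixed region and PC terms absorb real genetic signal that the student's model kept in its marker effects, where it can help rank coastal trees segregating for the same alleles. Random folds can hide this, even when scored within regions, because every region remains in training.

These terms don't hurt in every dataset, so I'd check in this order:

1. Refit with only an intercept, then restore region and PCs separately. Recovering about 0.34 implicates the covariates. Recoding the coastal region won't help, since it shifts all 110 predictions equally.

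2. If the PCs do the damage, correlate their contribution and the genomic values separately with coastal bud set. Their slopes are unshrunk and may extrapolate badly, or their contribution may have been omitted. Coastal and training scores must also use the same loadings.

3. If the stripped model still fails, check ID order and build one relationship matrix for all 960 trees with common centring. Then match the student's scaling and penalty, which should give virtually identical predictions.

Use ridge meanwhile. For future unseen sources, default to an intercept only, and compare models by leaving out whole regions and scoring within each, watching the worst region as well as the mean. With 110 trees, 0.34 is uncertain by roughly 0.17 either way, but respectable for an unseen source. Once you've finished comparing, add the coastal trees to training, which is probably your biggest available gain.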